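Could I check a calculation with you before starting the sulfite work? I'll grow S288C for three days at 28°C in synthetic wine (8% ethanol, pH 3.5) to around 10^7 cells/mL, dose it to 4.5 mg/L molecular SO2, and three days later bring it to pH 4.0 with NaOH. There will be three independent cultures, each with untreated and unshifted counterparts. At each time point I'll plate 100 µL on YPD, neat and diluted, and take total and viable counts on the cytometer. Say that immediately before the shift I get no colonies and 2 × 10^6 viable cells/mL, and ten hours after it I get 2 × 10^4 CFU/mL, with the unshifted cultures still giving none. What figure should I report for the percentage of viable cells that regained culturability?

The calculation divides the gain in colony-forming units by the viable count just before the shift. No colonies from 100 µL of neat culture means a nominal detection limit of 10 CFU/mL, so the baseline is negligible, and 2 × 10^4 divided by 2 × 10^6 gives 1%. The question is whether those colonies represent cells that recovered.

The shifted cultures differ from the unshifted ones in being more permissive for division as well as recovery, so that control does not cancel growth. However, a few culturable survivors at 10 CFU/mL would need about eleven doublings in ten hours, or one every 55 minutes, which this yeast cannot manage even in rich medium. Division after recovery is more plausible, but raising the pH by half a unit lowers molecular SO2 only about threefold, to roughly 1.4 mg/L before losses to binding and oxidation. Injured cells in 8% ethanol with residual sulfite should spend much of the ten hours in lag. As a rough estimate, they would divide once at most, overstating recovery by no more than about twofold. Total counts cannot check this, because 2 × 10^4 cells would be invisible among 10^7.

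The plated samples also differ in pH, so carried-over sulfite might suppress colonies more before the shift. Yet 100 µL is diluted roughly 200-fold into agar near pH 6, where almost none remains molecular. That cannot reasonably explain a 2,000-fold difference.

Finally, the numerator and denominator come from different methods, whose errors need not cancel. The untreated cultures will show how closely plates and cytometer agree, although the denominator remains whatever the stain scores as viable.

The figure to report is about 1% of cytometrically viable cells regaining culturability by ten hours, calculated for each culture against its own pre-shift count, with a note that any division after recovery is included.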